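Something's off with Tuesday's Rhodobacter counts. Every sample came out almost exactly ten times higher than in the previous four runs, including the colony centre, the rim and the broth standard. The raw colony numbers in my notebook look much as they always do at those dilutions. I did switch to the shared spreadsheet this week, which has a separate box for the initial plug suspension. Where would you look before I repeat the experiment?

Look at the spreadsheet first. My bet is that the initial plug suspension is being counted twice, once in the new box and again in a dilution you entered that already includes it. Normal raw counts with an almost exact tenfold shift point strongly to arithmetic.

The broth standard is the useful clue, since it has no plug step. Check whether that box is filled in by default or applied to every row. If it doesn't touch the broth calculation, look at the plated volume instead: the sheet may assume 10 µL when you plated 100 µL, or correct for 0.1 mL twice. After that, check whether it numbers the dilution tubes differently from you.

To settle it, calculate one broth and one plug sample by hand, dividing colonies by the volume plated in mL and multiplying by the total dilution factor. For example, 50 colonies from 0.1 mL of a millionfold dilution is 500 million CFU/mL. Then enter an old run into a copy of the sheet. If that also rises tenfold, follow the formula cell by cell to find the extra factor.

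You shouldn't need to repeat the experiment, just recalculate. Do confirm which version is right, because your earlier calculations could have omitted a factor, and tell the sheet's owner before changing a shared formula.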